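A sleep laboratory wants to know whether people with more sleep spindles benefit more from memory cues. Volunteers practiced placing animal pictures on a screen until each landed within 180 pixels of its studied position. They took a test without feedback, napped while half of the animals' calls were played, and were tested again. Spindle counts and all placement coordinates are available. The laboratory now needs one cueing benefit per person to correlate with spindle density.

The 180-pixel tolerance lets people finish training with uncorrected offsets. Write the pre-nap placement as p1 = s + b, where s is the studied position and b is that offset, ignoring response noise. Later, p2 = s + b + d, where d is the memory's movement. An animal call carries no position, so it presumably reactivates s + b, shrinking d while preserving b.

Final error satisfies |b + d|² = |b|² + 2b·d + |d|². For small sideways movements, error therefore grows by only about |d|²/(2|b|), and movements toward the target can reduce it. Subtracting or covarying |b| cannot restore the missing direction. Subtracting coordinates, however, cancels b:

drift = |p2 − p1| = sqrt((x2 − x1)² + (y2 − y1)²).

Exclude likely baseline guesses and match conditions on baseline error. With conditions pooled, confirm that mean drift is below mean final error for most sleepers, and otherwise use error. Then correlate each person's mean uncued minus mean cued drift with spindle density.

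Report the same analysis for |p2 − s|, because stable memories can be inaccurate and drift's extra sensitivity remains tentative.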